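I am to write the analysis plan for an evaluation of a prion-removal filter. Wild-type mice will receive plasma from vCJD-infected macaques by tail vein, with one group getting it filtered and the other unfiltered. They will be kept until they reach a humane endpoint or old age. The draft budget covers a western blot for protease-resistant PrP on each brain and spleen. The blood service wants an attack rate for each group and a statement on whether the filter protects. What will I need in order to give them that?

I will need more than those blots. After intravenous vCJD blood products, over half of neurologically sick recipients overall are blot-negative, and at least some carry prions, since tissue from such mice transmits disease. Some have abnormal PrP only in the spinal cord, and others have brain lesions with none detectable. Whether these forms occur after a prion-removal filter is not established, so I must look in both groups.

1. I will add equally old mice given uninfected macaque plasma, and record limb and tail weakness in every group.
2. From every mouse I will take brain with brainstem, spleen, and cervical, thoracic and lumbar cord with dorsal roots, keeping fixed and frozen portions. That includes healthy survivors, some of which have spinal deposits after infected macaque blood, although nobody has established that they are infectious.
3. Alongside the blots, and whatever they show, I will run PrP immunohistochemistry that includes the cord. SAF-32 will do, checked against known positive cord and aged negative cord.
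4. A colleague will score coded slides for spongiform change and vacuolation, by brain region and cord level. This matters because staining finds only some of the missed cases. If controls look the same, I will suspect age, foreign plasma or artefact.
5. I will class unexplained signs or lesions without abnormal PrP as suspected disease, exclude other causes and bioassay some cases. The bioassay mice need the same scoring, because transmission is partial and often blot-negative again. A negative PMCA or RT-QuIC will not clear a case.
6. I will give each group's attack rate with and without the spinal-only, symptom-free and suspected cases.

The budget goes back for revision. I will not call the filter protective until signs, lesions and staining have been assessed together with the blots.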